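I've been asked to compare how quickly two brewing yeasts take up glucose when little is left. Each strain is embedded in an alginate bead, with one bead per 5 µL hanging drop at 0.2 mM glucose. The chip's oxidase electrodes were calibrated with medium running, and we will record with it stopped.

These electrodes really sense peroxide, which could linger and hide uptake. Not every rig suffers, so I'll first run an enzyme-free electrode and yeast-free drops. If peroxide is minor and the blanks read correctly after evaporation correction, the calibration stands.

Otherwise, I'll record for hours, multiply background-subtracted current by the fraction of volume remaining, and fit a·exp(−kP·t) + c·exp(−kt). A peroxide-only drop supplies the clearance constant kP, leaving k for glucose depletion. Subtracting the enzyme's share gives the yeast's. The model is lightly tested, so I'll assay leftover glucose too.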